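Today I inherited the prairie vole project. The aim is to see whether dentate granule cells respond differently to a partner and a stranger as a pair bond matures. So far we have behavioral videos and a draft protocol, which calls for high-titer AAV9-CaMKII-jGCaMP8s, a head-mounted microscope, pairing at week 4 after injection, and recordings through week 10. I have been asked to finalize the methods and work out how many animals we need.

Every transient I record will come from a calcium-binding protein that I have made the cell produce for weeks, so I cannot assume the cell is unchanged. In mice, abundant jGCaMP8s or GCaMP6s in granule cells can bring on generalized seizures, mostly 6–8 weeks after injection. That is just when I would be crediting new activity to the bond.

I will switch to GCaMP6f, which hardly ever does this, and live with fewer detected events. The mouse evidence is slim and I know of none for voles, so I need a pilot before settling animal numbers.

I will try several dilutions in implanted voles for ten weeks and keep the lowest that images adequately. They and GFP controls will get 24–48 hours of EEG, EMG and video each week, since a final check could miss seizures that have already subsided. I will also scan the movies for massive, sustained rises.

The main study needs unpaired voles matched for time since injection. I will report any animal that seizes and analyze it separately.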